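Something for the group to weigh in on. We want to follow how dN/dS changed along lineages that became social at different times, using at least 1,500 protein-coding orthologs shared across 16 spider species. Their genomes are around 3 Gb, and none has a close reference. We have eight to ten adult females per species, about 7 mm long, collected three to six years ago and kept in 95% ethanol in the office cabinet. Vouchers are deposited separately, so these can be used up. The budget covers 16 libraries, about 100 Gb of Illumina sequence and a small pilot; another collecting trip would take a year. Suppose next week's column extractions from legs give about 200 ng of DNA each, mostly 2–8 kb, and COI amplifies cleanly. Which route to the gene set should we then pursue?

The obvious route from usable DNA is shotgun sequencing, but recovering genes that way works best with small genomes or a close reference. Here 100 Gb across 16 genomes of 3 Gb gives about twofold coverage, too little to assemble 1,500 shared genes, and base errors would distort dN/dS on short branches. Clean COI amplification is little reassurance, since it comes from a high-copy template.

Exon capture would suit DNA of 2 to 8 kb. However, standard spider ultraconserved element baits were designed for phylogeny and yield mostly short, highly constrained fragments. Custom baits would need sequence from close relatives and money that is not in the budget.

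Transcriptomes would solve both problems, concentrating about 6 Gb per species on expressed, intron-free sequence. They are normally ruled out without fresh or frozen tissue, but that rule comes largely from wet tissue with active nucleases and from poly(A) protocols that need intact messages. A 7 mm spider in 95% ethanol should dehydrate quickly, suppressing both nucleases and hydrolysis, without the crosslinking caused by formalin. Kilobase DNA is consistent with such preservation, although it does not prove that RNA survived. Fragments of a few hundred bases could still be assembled, and uneven decay matters less for reading sequence than for measuring expression. With eight to ten expendable females per species, testing this costs little.

The route to pursue is therefore RNA sequencing of the existing specimens, using DNase-treated prosoma extracts and random-primed libraries with ribosomal depletion suited to spiders. Spend the pilot on one of the oldest and one of the newest collections, and release the remaining budget only if their assemblies share comfortably more than 1,500 orthologs, since overlap will shrink across 16 species. Confidence is high that shotgun sequencing would fall short, and moderate that the RNA will prove adequate.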